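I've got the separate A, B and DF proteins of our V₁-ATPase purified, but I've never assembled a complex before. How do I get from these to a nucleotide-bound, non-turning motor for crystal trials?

Build the A₃B₃ ring first, add DF, purify the complex, and only then stall it with MgAMP-PNP, an essentially non-hydrolysable ATP analogue. That order lets you prove the motor works before stopping it. Conditions vary by species, so pilot these at 100 µL.

1. Spin each stock to remove aggregates. Mix A and B at about 10 µM each in 20 mM HEPES pH 7, 150 mM NaCl, 10% glycerol and 1 mM DTT, and leave for an hour at room temperature.
2. Add a two- to fivefold molar excess of DF over the expected ring and leave for another hour. If assembly is poor, try overnight incubation, MES at pH 6.5, or 1 mM MgADP, since some rings need nucleotide.
3. Run a Superdex 200, expecting a complex of roughly 400 kDa. Confirm D and F by SDS-PAGE, because A₃B₃ alone elutes in almost the same place.
4. Assay an aliquot with an ATP-regenerating system. Activity above that of A₃B₃ alone is good evidence that DF is seated.
5. Scale up, concentrate to about 10 mg/mL, and add 5 mM MgCl₂ and 2 mM fresh, neutralised AMP-PNP. After an hour, check that an aliquot is still intact by gel filtration or native PAGE, as nucleotide can loosen some complexes.
6. Spin and set up PEG-based screens at 20 °C. Avoid phosphate, which gives salt crystals with magnesium.

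If AMP-PNP binds poorly or you want a transition-state mimic, use 1 mM MgADP followed by 5 mM NaF and 1 mM AlCl₃. This also suits slow-growing crystals, since AMP-PNP degrades over time, especially in acid. MgADP alone is simplest if a post-hydrolysis state will do.

Set a nucleotide-free tray too, as soaking those crystals is a good fallback. When you get hits, run washed crystals on a gel, because the ring can crystallise without DF.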